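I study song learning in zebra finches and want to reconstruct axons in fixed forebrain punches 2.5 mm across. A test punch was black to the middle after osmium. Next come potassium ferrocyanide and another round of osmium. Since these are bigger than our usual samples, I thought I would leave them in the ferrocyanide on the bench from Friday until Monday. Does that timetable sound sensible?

Test it first. Ferrocyanide can leach osmium, beginning at the surface, and days at room temperature risk disintegration, while a quick soak may leave the interior undertreated. Safe limits vary between labs and rest mostly on mouse brain, where 17–22 hours plus further osmium can suit 2 mm blocks.

Unless you have a complete protocol validated for such punches, try spares at 1.5, 6, 12, 18 and 24 hours, holding subsequent steps constant. Inspect rim and middle by electron microscopy, and use the shortest soak giving crisp membranes in both.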